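Nucleosome mapping is meant to show where DNA is wrapped around histones. You digest chromatin and keep fragments of the standard length. But fragile nucleosomes get cut shorter, so occupied promoters look vacant. A filter fitted to the typical specimen erases an entire atypical class.

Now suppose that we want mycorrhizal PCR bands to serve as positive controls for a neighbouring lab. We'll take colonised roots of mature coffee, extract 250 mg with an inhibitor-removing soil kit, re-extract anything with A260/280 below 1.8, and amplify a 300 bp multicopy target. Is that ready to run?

Notice that tubes are rejected on appearance, and appearance misleads whenever good specimens can look abnormal. Our length window is the ratio, and our fragile nucleosomes are extracts from phenolic-rich roots, whose contaminants absorb ultraviolet light without necessarily blocking polymerase. We could spend days replacing good DNA.

So change that step. These kit extracts can amplify at an A260/280 of about 1.1 and an A260/230 of about 0.3, whereas slightly better-looking CTAB extracts can fail. The evidence is modest, so try yours. Dilute to a nominal 20 ng/µL, inflated though the reading probably is, and use 2 µL in 25 µL for 35 cycles. Keep whatever gives a distinct 300 bp band with a blank no-template control, and sequence the product before handing it over.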